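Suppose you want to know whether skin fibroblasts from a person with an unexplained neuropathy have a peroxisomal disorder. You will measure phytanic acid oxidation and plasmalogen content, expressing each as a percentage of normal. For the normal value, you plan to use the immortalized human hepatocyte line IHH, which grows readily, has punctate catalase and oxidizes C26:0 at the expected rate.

Both readings arise from pathways that need an enzyme carried into peroxisomes by PEX7, the receptor for targeting signal PTS2. Phytanic acid α-oxidation needs phytanoyl-CoA hydroxylase, and plasmalogen synthesis needs alkyl-DHAP synthase.

**1. Why might IHH cells give a misleading normal value?**

They can lack PEX7 and be markedly deficient in both pathways, making a deficient patient look healthy by comparison. Catalase enters by the separate PTS1 route, and C26:0 β-oxidation is spared, so neither warns you.

**2. How would you recognize an affected culture?**

Stain for peroxisomal thiolase and catalase, with HepG2 cells as a positive control. Diffuse thiolase alongside punctate catalase indicates failed PTS2 import. You have to look because the defect is established for just one IHH-A5 stock.

**3. Could HepG2 cells supply the normal values instead?**

They import PTS2 proteins and carry out α-oxidation, but can contain almost no plasmalogens. Either line would need its plasmalogens measured before use, however it stains. Control primary skin fibroblasts suit both assays and match the patient's cell type, so make them your reference.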